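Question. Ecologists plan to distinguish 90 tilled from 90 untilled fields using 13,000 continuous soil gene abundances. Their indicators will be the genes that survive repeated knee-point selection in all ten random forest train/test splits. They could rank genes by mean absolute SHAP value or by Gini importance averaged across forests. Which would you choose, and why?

Model answer. The design admits only candidates with a perfect record. That makes repeatability essential, because a score that occasionally demotes a good candidate excludes it altogether. If substitutes are plentiful, predictions remain accurate regardless.

Correlated soil genes provide such substitutes, so fluctuating ranks could erase the indicator list and falsely suggest that tillage has no dependable markers.

I would begin with averaged Gini. In human microbiomes it can preserve unanimous features where SHAP leaves none, at similar accuracy. Laboratories do not all agree, and the advantage is only suspected for soil, so compare how often each method selects each gene on identical splits.

Average normalised importances from 20 differently seeded forests per training set, cut at the knee, and repeat up to five times. Keep every round, and consult the earlier lists if the most accurate round leaves few genes, since sharply distinct fields can stay classifiable while real indicators are pruned away.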